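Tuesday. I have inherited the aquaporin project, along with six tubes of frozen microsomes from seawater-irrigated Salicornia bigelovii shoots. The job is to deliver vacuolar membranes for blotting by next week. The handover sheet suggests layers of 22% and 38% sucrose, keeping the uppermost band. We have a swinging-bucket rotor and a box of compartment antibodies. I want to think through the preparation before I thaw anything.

Keeping the uppermost band assumes tonoplast is lightest. Here it probably sits around 26–31% (w/w) sucrose, or 1.11–1.13 g/mL, so I would discard most of it with the lower interface. Those figures are approximate, and I need my own.

One tube goes onto a continuous 20–45% gradient tonight, for 14 hours at 100,000 × g and 4°C. Tomorrow I'll split it into twelve fractions, take refractometer readings, and see where V-ATPase peaks relative to plasma membrane and thylakoid markers. For the other five tubes, I'll set layers closely flanking that peak and keep their interface.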